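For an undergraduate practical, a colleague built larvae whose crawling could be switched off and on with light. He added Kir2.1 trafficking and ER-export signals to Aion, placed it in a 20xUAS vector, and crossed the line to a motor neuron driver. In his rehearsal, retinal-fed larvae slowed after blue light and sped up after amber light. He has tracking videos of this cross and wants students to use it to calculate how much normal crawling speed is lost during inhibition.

The rehearsal shows that the channel responds, but it does not establish that the starting speed is normal. With these signals, Aion at 20xUAS can impair behavior before activation. Already sluggish larvae could still slow and recover, and students would underestimate the speed lost. Dark leak and protein overload are possible explanations, though neither is proven. He should qualify the stock as follows.

1. Make the most important comparison first. Raise experimental, driver-only, and effector-only larvae on retinal in darkness, and track them under infrared illumination. If their speeds agree, the existing line can go on to step 4.

2. If the experimental larvae are slower, exclude light from windows, screens, and sorting lamps. A slow channel accumulates the effect of dim light over minutes. Close Aion with 595 nm light and track them again.

3. If they remain slow, lower expression by using a 5xUAS vector such as pUAST-attB, which would have been the better first build. Keep the same landing site so the lines are comparable, and repeat step 1. He should not rely on adding a Kv2.1 soma-targeting motif, since its benefit in mammalian neurons does not appear to carry over to larvae.

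4. Record crawling before activation, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing with 595 nm light. Compare the slowing with that produced by GtACR1 under the same driver.

5. Give the class the lowest-expressing tested line that starts normally, slows adequately, and recovers. Raise UAS copy number only if inhibition is weak despite enough retinal and light, and then check unlit crawling again.

Evidence for 5xUAS Aion is confined to one type of nociceptive interneuron, so these checks must settle the matter for motor neurons. Nor is 20xUAS always excessive. If he adopts KCR1 instead, he should begin with its validated 20xUAS lines, because 5xUAS is untested, and compare them with the same genetic controls.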